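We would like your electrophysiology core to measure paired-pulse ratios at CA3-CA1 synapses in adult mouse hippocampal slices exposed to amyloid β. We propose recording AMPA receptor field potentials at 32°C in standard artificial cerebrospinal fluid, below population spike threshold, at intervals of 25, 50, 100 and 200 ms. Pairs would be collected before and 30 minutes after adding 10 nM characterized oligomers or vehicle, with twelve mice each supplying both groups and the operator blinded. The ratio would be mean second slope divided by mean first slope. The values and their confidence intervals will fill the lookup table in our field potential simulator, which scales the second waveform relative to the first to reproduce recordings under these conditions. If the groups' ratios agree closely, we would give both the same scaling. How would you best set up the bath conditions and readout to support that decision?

The simulator needs to know how large the second response is relative to the first under these recording conditions. In standard artificial cerebrospinal fluid, that ratio reflects presynaptic facilitation together with inhibition recruited by the first pulse, which varies across 25 to 200 ms. Amyloid β could shift these contributions in opposite directions, so matching ratios would not establish unchanged release probability. The lookup table, however, needs only their net effect. Blocking GABA receptors would yield values for a different preparation and encourage population spikes.

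Initial slope suits this purpose because it is little affected by later polysynaptic activity, and staying below spike threshold for both responses avoids the main distortion. Dividing the mean slopes avoids the inflation caused by occasional small first responses. Vehicle recordings account for thirty minutes of drift, while blinding and drawing both groups from each mouse limit operator bias and animal variation.

Close agreement could also arise if little peptide reached the slices, since amyloid β sticks to tubing and 10 nM leaves little to spare. Characterizing the stock does not exclude that loss. It would matter for a claim that oligomers leave these synapses unaffected, but the table would still describe recordings made with this application protocol, which is its stated scope.

The remaining concern is precision. Two similar means with wide intervals could conceal a difference large enough to spoil the simulation. Twelve paired animals give a reasonable prospect of excluding that, though this depends on variability not yet measured. The largest tolerable scaling error should therefore be fixed beforehand and compared with the confidence interval for the baseline-adjusted group difference, using the mouse as the unit.

The core can confidently proceed as proposed, at 32°C in standard fluid without added blockers, reading out the ratio of mean initial slopes. Wherever the confidence interval falls within that tolerance, both groups can share one scaling, and at any other pulse spacing the table should retain their separate estimates.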